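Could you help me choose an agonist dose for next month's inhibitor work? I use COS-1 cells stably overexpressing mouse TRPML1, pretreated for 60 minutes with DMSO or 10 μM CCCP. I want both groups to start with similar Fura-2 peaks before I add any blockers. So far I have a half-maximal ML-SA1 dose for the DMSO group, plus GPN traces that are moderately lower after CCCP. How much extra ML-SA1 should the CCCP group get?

The usual approach is to offset a smaller store with more agonist, but that assumes gating is unchanged. CCCP generates reactive oxygen species that persistently sensitize TRPML1. The resulting leak can lower the GPN response while easier opening enlarges the ML-SA1 peak, overexpression notwithstanding. You will probably need less agonist.

Titrate downward from your current dose in calcium-free solution with 1 mM EGTA, keeping separate coverslips for GPN. First compare the groups at equal doses, where opposite shifts in the two probes suggest ongoing channel activity. Then choose matching doses from the measured curves.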